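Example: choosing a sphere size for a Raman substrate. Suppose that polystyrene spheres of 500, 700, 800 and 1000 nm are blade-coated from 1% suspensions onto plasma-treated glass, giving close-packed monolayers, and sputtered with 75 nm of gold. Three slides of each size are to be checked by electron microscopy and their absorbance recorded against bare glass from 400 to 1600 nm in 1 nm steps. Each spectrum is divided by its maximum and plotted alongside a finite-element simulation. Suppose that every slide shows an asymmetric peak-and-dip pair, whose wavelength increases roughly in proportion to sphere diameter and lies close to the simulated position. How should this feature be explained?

I picture a sphere drying into place, pulled against its neighbours by capillary forces, then waiting in air before entering the sputter chamber. The plasma treatment was applied to the glass, so the sphere escapes that etching. Sputtering warms it, and near 100 °C it could soften. But it would have to slump or fuse substantially to change the explanation, which microscopy would reveal and which would spoil agreement with the simulation. Afterwards, room air and a weak spectrometer beam do little to it. It should still be a gold-capped sphere in a hexagonal lattice when measured.

Could the measurement create the shape? A detector or grating change would sit at a fixed wavelength, whereas this feature moves with diameter on every slide. Dividing by the maximum changes heights but cannot move a feature or create its asymmetry.

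Light arriving at this surface has two routes. It can pass through the gold and its gaps as a broad background, or be diffracted by the lattice into a narrower resonance, involving surface plasmons and modes guided by the sphere layer, and then radiate again. The resonant route changes phase rapidly with wavelength, so the two reinforce on one side and cancel on the other. Since the lattice period equals the diameter, the resonance should lie at roughly 0.87 times the diameter times an effective refractive index, giving the observed scaling.

I would explain the pair as a Fano-type resonance of the periodic gold-coated array, in which a lattice-coupled plasmonic and photonic mode interferes with the broad background. The absorbance dip is enhanced transmission, and the peak includes reflection and scattering as well as absorption. Sphere diameter is therefore a sound way to tune it. I would use the simulated surface fields to choose the size resonant near the laser and Raman wavelengths, since normalized heights cannot rank enhancement.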